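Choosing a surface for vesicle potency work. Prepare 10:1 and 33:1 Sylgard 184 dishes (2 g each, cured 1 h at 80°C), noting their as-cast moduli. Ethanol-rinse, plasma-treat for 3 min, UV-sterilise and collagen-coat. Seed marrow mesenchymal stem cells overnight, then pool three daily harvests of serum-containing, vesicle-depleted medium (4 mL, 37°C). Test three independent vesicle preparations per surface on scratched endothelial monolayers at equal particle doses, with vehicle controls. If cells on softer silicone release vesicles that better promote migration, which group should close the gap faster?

Sylgard 184 gets its stiffness from a covalently crosslinked siloxane network. Less curing agent means fewer crosslinks, so the 33:1 mix is roughly ten or more times softer than the 10:1. Could four days under warm medium erase that difference? The silicone would have to swell or break down substantially, but it takes up only a fraction of a percent of water and hydrolyses negligibly at neutral pH and 37°C over that time. Serum proteins adsorb and small lipophilic molecules enter it, in amounts far too small to soften 2 g of elastomer appreciably. Any slight further curing would also be minor beside the starting gap. The as-cast moduli therefore remain a fair guide to which dish is softer throughout collection.

If the hypothesis is right, monolayers given vesicles from the 33:1 dishes should close the gap fastest. The 10:1 group should follow, with vehicle slowest provided those vesicles also have some activity. Because particle doses are equal, a consistent advantage across the three preparations would indicate greater potency per particle.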